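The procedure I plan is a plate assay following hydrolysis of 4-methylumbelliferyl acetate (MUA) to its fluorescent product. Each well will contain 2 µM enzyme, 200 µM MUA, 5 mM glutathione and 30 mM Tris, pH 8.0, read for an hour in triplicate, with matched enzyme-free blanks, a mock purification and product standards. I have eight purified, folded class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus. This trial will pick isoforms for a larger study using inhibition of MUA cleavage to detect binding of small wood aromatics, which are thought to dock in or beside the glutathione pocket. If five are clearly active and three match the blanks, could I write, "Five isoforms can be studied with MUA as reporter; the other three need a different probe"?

The statement requires that a positive signal come from the enzyme, and that a negative one reflect an inability to cleave MUA under any conditions useful for the binding study.

The positives are well supported. Matched blanks account for cleavage by buffer and glutathione, the mock purification addresses host esterases, and standards convert fluorescence to product. For the negatives, the proteins are folded, and at 2 µM just five turnovers would release 10 µM product, so even slow catalysis should be visible against a quiet background.

What remains is the assumption, carried by the name "glutathione transferase", that 5 mM glutathione helps the reaction. An isoform may use its thiolate to attack the ester, but hydrolysis itself needs only water. Moreover, MUA is a small aromatic, chosen to report on ligands thought to bind in or beside the glutathione pocket. If it binds there too, glutathione could exclude it. With an illustrative dissociation constant of 100 µM, 5 mM glutathione would leave only about 2% of sites empty. Glutathione could thus be a cosubstrate for some isoforms and an inhibitor for others.

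It also raises the background. At pH 8.0, several hundred micromolar will be thiolate, which attacks aryl esters directly. Blanks measure this reaction but cannot restore the sensitivity or substrate lost to it.

An isoform matching its blank could therefore be inactive towards MUA, or be a usable esterase masked by glutathione, and none of the planned controls separates these cases. The distinction matters because a glutathione-free assay might be the better binding reporter, with no competitor for the wood compounds.

The five can be described as active on MUA under these conditions, but the claim that three need a different probe would be premature. All eight should be run at zero, low (about 0.1 mM) and 5 mM glutathione, comparing initial rates with matched blanks, after removing any glutathione carried over from purification. Only isoforms inactive throughout should be assigned another probe.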